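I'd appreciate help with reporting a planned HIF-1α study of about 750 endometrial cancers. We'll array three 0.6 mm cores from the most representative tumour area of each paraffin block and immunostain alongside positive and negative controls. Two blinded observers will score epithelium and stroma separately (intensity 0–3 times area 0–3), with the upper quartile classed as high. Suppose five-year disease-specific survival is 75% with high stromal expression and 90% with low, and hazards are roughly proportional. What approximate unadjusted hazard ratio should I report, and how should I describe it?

Under proportional hazards, survival in one group equals survival in the other raised to the power of the hazard ratio. The ratio is therefore ln(0.75)/ln(0.90), or 0.288/0.105, which is about 2.7.

HIF-1α staining can be patchy, so cores will misclassify some tumours. However, three cores average out some of that variation, and blinded scoring should leave the errors unrelated to outcome. Such errors tend to weaken an association, and your survival figures already describe the groups as scored, so the calculation needs no correction.

Report an unadjusted hazard ratio of about 2.7, taking the final estimate and 95% confidence interval from a Cox model. You could write: "High stromal HIF-1α expression on tissue microarray (upper quartile) was associated with approximately 2.7 times the hazard of death from endometrial cancer compared with low expression (five-year disease-specific survival 75% versus 90%)." This describes a prognostic association before adjustment for stage, grade or other factors. It differs slightly from the five-year risk ratio, which is 2.5.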